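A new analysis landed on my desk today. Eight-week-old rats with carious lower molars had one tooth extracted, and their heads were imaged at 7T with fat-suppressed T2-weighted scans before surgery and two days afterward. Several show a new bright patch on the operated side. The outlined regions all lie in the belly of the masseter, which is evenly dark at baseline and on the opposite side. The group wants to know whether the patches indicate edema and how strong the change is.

Young rats, caries and high T2 signal make me pause over one question: is this tissue bright when healthy? That causes trouble in molar pulp horns, which are routinely bright without any inflammatory cells. A bright horn cannot establish early pulpitis.

These regions are in muscle, though, and the baseline scans show that the same muscle started out dark. The patches appeared after surgery and only on that side. There is no normal bright structure here to mistake for disease, so the ordinary reading of edema is appropriate.

I'll outline each patch across adjacent slices, avoiding vessels and bone, and place a matching region in the opposite masseter. I'll divide the mean signal on the operated side by the mean on the other side, then compare that with the same ratio at baseline. I'll also report patch volume, after making sure that coil placement hasn't favored one cheek.

My report will describe the increase as consistent with postoperative edema. If the group wants to know which cells are present, we can section the muscle.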